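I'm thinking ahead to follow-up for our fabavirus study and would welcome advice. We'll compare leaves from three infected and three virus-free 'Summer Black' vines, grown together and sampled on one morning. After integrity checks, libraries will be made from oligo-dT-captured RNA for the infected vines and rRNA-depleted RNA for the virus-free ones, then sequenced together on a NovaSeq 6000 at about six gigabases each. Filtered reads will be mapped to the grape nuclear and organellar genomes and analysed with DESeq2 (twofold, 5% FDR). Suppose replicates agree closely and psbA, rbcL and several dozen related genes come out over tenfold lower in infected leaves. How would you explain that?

Read counts reflect the RNA that gets into a library, and your two groups would be admitted by different rules. Oligo-dT captures polyadenylated RNA, whereas rRNA depletion retains transcripts with or without a tail. Both psbA and rbcL are chloroplast-encoded, and mature chloroplast mRNAs generally lack poly(A) tails, which in plastids mark a small fraction for degradation.

Now imagine that the virus did nothing. These transcripts would be very abundant in the depleted, virus-free libraries and largely lost from the oligo-dT, infected ones. That easily gives a tenfold or greater drop across dozens of plastid genes. Replicates would agree closely because the bias is systematic, and DESeq2 cannot separate it from infection because method and infection status coincide completely.

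A real decline in photosynthetic expression is plausible in infected leaves, but it would be buried in this much larger effect. You can check by seeing whether the affected genes are mostly plastid-encoded, whether mitochondrial transcripts also fall, and whether nuclear, polyadenylated RBCS and LHCB transcripts change far less.

I would explain the result as a library preparation artefact, which says nothing reliable about viral suppression of these genes. Since you are still planning, prepare all six libraries by the same plant rRNA depletion method, which retains chloroplast mRNAs. If libraries already exist, remake the infected ones from stored RNA alongside the controls. Random-primed RT-qPCR for psbA and rbcL on total RNA, against stable nuclear references, would quickly show whether any real decrease remains.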